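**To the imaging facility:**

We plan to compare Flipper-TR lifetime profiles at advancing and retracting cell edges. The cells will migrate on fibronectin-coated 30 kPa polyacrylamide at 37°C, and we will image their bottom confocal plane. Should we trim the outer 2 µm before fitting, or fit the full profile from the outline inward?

**Reply:**

Sampling a boundary can assign a neighbour's signal to the structure of interest, much as vesicle cargo left in a supernatant passes for free cytosolic protein. To distort a lifetime profile, though, that neighbour must read differently.

On glass it does. Adhered membrane reads about 0.25 ns below free membrane, and upward-curving membrane probably explains the 1–2 µm rim seen regardless of actin activity. There, protrusive tension is judged from the roughly linear 10 µm decline beyond the rim, against actin-arrested cells.

On polyacrylamide from 0.1 to 50 kPa, that top-bottom difference is not evident, and your gel falls within this range. Keep the outer pixels, fit from the outline to at least 10 µm inward, and compare the two edge classes directly.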